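A reagent added to do one job can do a second on a susceptible molecule, so that the analyst measures something partly made by the procedure.

Enzymologists meet this when they supplement iron-dependent oxygenases with ferrous iron. If the enzyme's product contains a ring with an oxygen–oxygen bond, the supplement can turn it into an isomer, probably by breaking that bond. The true product dwindles, and the enzyme may be credited with the wrong reaction.

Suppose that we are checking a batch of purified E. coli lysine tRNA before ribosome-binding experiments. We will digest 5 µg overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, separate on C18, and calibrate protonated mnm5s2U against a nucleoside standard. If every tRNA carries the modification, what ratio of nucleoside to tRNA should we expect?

This check trusts active catalysts to free an unusual residue without altering it. Any that they do alter drops out of the count. The digestion corresponds to the iron supplement, and mnm5s2U to the fragile ring, so the ratio may fall below one and a good batch may be rejected.

Here the new form differs in mass. Extensive digestion can release some mnm5s2U as an unidentified product 154 Da heavier, apparently as a resistant dinucleotide is cleaved. The fraction is unknown, and simply cutting back the enzymes leaves more dinucleotide.

1. Extract m/z 304.096 for the nucleoside, 610.121 for the dinucleotide and 458.1 ± 0.2 for the heavier product, across the whole run.
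2. Confirm candidates by isotope pattern, base fragments and absence from an enzyme-only blank.
3. Divide each area by its own response factor, and sum.
4. If the extra forms are substantial and uncalibrated, record the free-nucleoside ratio as a lower bound.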